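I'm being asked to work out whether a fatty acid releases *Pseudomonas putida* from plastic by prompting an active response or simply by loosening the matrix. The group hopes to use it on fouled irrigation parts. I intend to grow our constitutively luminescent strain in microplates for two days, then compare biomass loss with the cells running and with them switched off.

"Switched off" is the part I have to demonstrate. It's tempting to borrow 0.02–0.2% sodium azide from storage recipes, but a 24-hour *Salmonella* Typhimurium biofilm requires about 6% (w/v) for 2 hours before its light is fully suppressed. With another species and an older biofilm, my dose is an open question. If I underdose, the cells could carry on dispersing and I'd wrongly credit the matrix effect.

I'll begin with a range from 0.5 to 10%, next to wells without azide, and log luminescence at 15-minute intervals as an indirect measure of metabolism. The weakest, shortest treatment that gives complete suppression becomes my provisional pretreatment. Given how toxic concentrated azide is, every rinse goes into labeled hazardous waste, never into a drain or near acid.

For the main plate, pretreated wells get fatty acid or vehicle, either with azide still there or after exchange into azide-free medium. Crystal violet at 2 and 4 hours, relative to the corresponding vehicle, gives me removal. I'll also confirm that the light stays down and that azide alone strips nothing. Both hold for *Salmonella* at 6%, but I need to see them here.

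In *Salmonella*, that dose also prevents dispersal by JG-1 and M4 until it's withdrawn, presumably because respiration stops. I need an equivalent check, using a compound known to need active cells in my strain, as darkness alone doesn't guarantee a block. Dispersal after the exchange would tell me the block reverses, even if the cells aren't entirely back to normal.

Then there's salt. At 6%, azide is about 0.92 M, possibly enough to dim cells or hinder dispersal in its own right. I'll test NaCl at 0.9 times the azide percentage, so 5.4% against 6%, for both light and biomass, and plate for survivors.

Should salt reproduce the effect, I'll drop azide for a low-salt way of arresting the cells. If salt is inert and my dose both silences the biofilm and reversibly blocks the reference, I'll test the fatty acid with that dose present throughout.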